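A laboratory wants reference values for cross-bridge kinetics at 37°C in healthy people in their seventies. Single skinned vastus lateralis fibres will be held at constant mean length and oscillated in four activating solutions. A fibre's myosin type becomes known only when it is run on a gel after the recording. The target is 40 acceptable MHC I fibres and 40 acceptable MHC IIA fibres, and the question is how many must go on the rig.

A fibre counts towards a target if it is the right type, with probability p, and passes the quality checks, with probability 1 − e. Testing N fibres yields Np(1 − e) on average, so a target of n requires N = n/[p(1 − e)].

Reasonable starting shares are 0.35 for MHC I and 0.55 for IIA, the remainder being hybrids. The error usually enters through e. Guessing from their reputation that 70% of IIA fibres will fail when warm gives N = 243.

Yet e belongs to the fibre and protocol together. Force passes through the clipped ends, and imposed movement adds strain, so protecting the ends and minimising movement probably removes much of the damage. Under the following procedure, e is about 0.05 for both types despite three minutes of activation.

1. Fix the ends 1–2 mm apart with dye-marked glutaraldehyde, and fasten fresh T-clips there.
2. Supply 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Give one maximal activation at 15°C with sarcomeres at 2.65 µm, then relax and restore that length.
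4. Warm to 37°C over 1–2 minutes while relaxed, rezero force, and pre-activate in low-EGTA solution.
5. Measure plateau tensions in random order. Repeat the order without relaxing, applying 0.05% length oscillations at 3–200 Hz for about 40 seconds per solution.
6. Fit Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), where ω is angular frequency and α = 1/s. The terms represent structural viscoelasticity, force production and detachment.
7. Exclude poor fits and tension losses exceeding 10% over a sweep.

IIA now requires 40/(0.55 × 0.95), or 77 fibres, while MHC I requires 40/(0.35 × 0.95), or 121. The scarcity of slow fibres therefore sets the total. Allowing e = 0.12 raises it only to 130.

Support for these exclusion rates is limited to one experienced laboratory and may omit preparation breakages. Update p and e as you go, compare tension loss across types and solutions, and examine fixation and handling if e clearly exceeds 0.12.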